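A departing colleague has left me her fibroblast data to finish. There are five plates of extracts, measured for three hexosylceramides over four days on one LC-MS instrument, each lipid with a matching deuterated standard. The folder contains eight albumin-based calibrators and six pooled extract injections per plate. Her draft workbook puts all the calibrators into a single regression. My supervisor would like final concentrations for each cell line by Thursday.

That single regression assumes the response held still for four days. I cannot take this from the matching labels, because sphingolipid-to-standard ratios can wander even when the two co-elute. If the slope went from 10% below average to 10% above, identical extracts at opposite ends would differ by about 20% in her workbook.

So I will split the calibrators back into five series and fit each with 1/concentration weighting. A series is usable if r² exceeds 0.99 and six or more standards come back within 25% of nominal. For every injection, I will find the usable series closest by timestamp, subtract its intercept from the area ratio, and divide by its slope.

The pooled extract will tell me whether this mattered. I will chart it in run order under both calculations, alongside the five slopes. It should end up without trends or jumps, with a coefficient of variation of 25% or less. Where drift dominates, the scatter might roughly halve, but evidence on the size of the benefit is thin, and a stable lipid may gain nothing.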